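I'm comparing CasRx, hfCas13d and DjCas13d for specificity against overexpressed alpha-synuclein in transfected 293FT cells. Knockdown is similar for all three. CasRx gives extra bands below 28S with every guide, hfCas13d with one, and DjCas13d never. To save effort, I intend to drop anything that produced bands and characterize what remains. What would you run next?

Reinstate the dropped enzymes first, because that filter could discard your best one. Occasional rRNA cutting is compatible with hfCas13d being cleanest, while DjCas13d can perturb hundreds of genes without any bands. Run all three in a common vector expressing untargeted mCherry, with four wells each for synuclein and non-targeting guides. Image at fixed exposure after two days. For each enzyme, retention equals background-subtracted targeting signal over its own control signal. At similar knockdown, prefer retention nearest one, which tracks transcriptome damage better. The evidence covers few targets, so settle ties by RNA-seq.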